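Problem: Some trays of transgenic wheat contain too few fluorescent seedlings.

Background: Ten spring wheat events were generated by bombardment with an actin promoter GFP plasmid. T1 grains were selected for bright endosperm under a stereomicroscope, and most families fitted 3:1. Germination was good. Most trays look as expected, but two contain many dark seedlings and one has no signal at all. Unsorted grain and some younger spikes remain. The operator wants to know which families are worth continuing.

The grains were selected on endosperm, but the trays are being judged on tissue that grew from the embryo. Both normally inherit the same inserts, yet in bombarded wheat they do not always both express them, even with a constitutive promoter. Expect a shortfall of about a tenth overall, concentrated in certain events and total in a few. A 3:1 endosperm ratio is no safeguard. Silencing of complex inserts and dosage in triploid endosperm are possible causes, but neither is established.

Measure agreement in every family as follows.

1. Sample unsorted grains, so that dark endosperms are included. Isolate embryos 20–25 days after anthesis, or cut the embryo halves from mature grains. Score each endosperm and germinate its embryo for a few days under the same label.
2. Count the grains that are positive in both tissues (a), in endosperm alone (b), in the embryo alone (c) and in neither (d). Class b usually outnumbers class c.
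3. Calculate a/(a+b) for each event. This is the figure that matters most, because N bright grains should give N × a/(a+b) expressing seedlings. When n bright grains show no mismatch, the failure rate could still be as high as about 3/n at 95% confidence.
4. Compare each tissue separately with 1:1, 3:1 and 15:1. Sum (observed − expected)²/expected over the positive and negative classes, and reject a ratio above 3.84. All three may fail.
5. Read any fitting ratio in terms of expressing loci. An event with several Southern bands can still segregate 3:1.
6. Run PCR on dark seedlings. A positive result indicates a silent carrier, while a negative result with working controls indicates no transgene.
7. Continue several independent events, choose plants by fluorescence in the tissue you need, and check again in T2. Resowing will not rescue a family whose embryos never express.

The rough rate above rests on limited evidence and may differ with cultivar, construct and grain maturity, so rely on your own paired counts.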